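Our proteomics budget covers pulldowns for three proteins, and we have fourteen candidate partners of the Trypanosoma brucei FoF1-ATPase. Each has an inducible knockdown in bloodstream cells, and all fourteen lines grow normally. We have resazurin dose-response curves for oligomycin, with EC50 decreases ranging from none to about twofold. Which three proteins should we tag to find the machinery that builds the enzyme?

The choice depends on detecting partial enzyme loss, so consider what produces a viability curve. The ADP/ATP carrier imports ATP, the ATPase hydrolyzes it to maintain membrane potential, and cells grow while that potential is adequate. Spare ATPase capacity therefore hides substantial depletion.

Because the two steps work in series, either can be challenged. Oligomycin inhibits the enzyme, but even severe depletion may only halve its EC50, so your ranking could largely reflect noise. Restricting supply with carboxyatractyloside can give shifts of tenfold or more. The series explanation is plausible but unproven, and assembly factors may behave differently, so first compare both drugs on an OSCP knockdown and parental cells.

Then induce each candidate for about four days. Plate induced and uninduced cells together across ten threefold carboxyatractyloside dilutions, expecting a millimolar top dose. Normalize each to its own drug-free wells and calculate S = EC50(uninduced)/EC50(induced). Shortlist lines whose log S exceeds parental variation.

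S does not measure complex loss. Choose your three after blue native immunoblots, carrier blots and safranin O assays confirm an ATPase defect.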